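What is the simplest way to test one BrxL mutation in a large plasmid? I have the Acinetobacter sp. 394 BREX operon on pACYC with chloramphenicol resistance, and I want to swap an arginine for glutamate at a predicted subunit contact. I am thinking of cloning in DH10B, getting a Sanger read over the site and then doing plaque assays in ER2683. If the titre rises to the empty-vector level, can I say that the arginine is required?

You couldn't say so from that workflow. Full assemblies of this operon can come out of DH10B with inactivating mutations in just about every clone. Your Sanger read could look perfect while a defect kilobases away removes the whole hundredfold or so of protection, and moving that plasmid into ER2683 afterwards won't repair it.

The two changes that matter most are putting the assembly straight into ER2683, which gives intact clones, and reading the whole plasmid. Here is the route.

1. Swap the codon in a small plasmid containing just brxL, and verify it there.
2. PCR the mutant gene, then PCR the rest of the operon plasmid as two overlapping fragments.
3. Gel-purify the three bands and combine them by Gibson assembly.
4. Transform ER2683 with the reaction itself and plate on 25 µg/mL chloramphenicol.
5. Send several colonies for whole-plasmid sequencing, and keep those with your change and nothing else.
6. Titre phage on the mutant, wild type, empty vector and a brxL deletion, with at least three biological replicates. Your fold protection is the titre on empty vector divided by the titre on the strain you're testing.

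It may be that active BREX harms some hosts, so that defective copies win out. However, the contrast between strains comes from bench experience without a controlled comparison, and PCR or assembly quality could be behind it too.

If you keep getting bad clones, or really need DH10B, put half of one reaction into each strain, and do the same with a verified wild-type plasmid. Fully sequence several plasmids from each plate. Trouble in a single strain points at that host, while trouble only in the assembled DNA, in both strains, points at your fragments or the mutation.

For your purpose, skip DH10B for the full operon and keep your stocks in ER2683. Once an otherwise perfect plasmid loses protection, you can conclude that the charge swap disables defence.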